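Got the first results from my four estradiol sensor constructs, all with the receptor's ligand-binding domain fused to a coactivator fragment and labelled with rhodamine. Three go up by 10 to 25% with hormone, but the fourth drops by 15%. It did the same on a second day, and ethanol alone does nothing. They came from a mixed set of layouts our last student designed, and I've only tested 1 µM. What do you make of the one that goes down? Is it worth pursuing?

It is probably a real sensor that works in the opposite direction, and I'd pursue it. Rhodamines can be quenched by a nearby tryptophan or a second rhodamine, so binding can increase or relieve quenching depending on the layout. A repeatable 15% drop is comparable to your other responses, and 1 µM is too little estradiol to quench the dye appreciably by collision.

I'd take all four through these checks:

- Titrate estradiol from about 10 pM to 1 µM in threefold steps, with constant ethanol and 30 to 60 minutes to equilibrate. A saturating curve supports binding. Use a few nanomolar sensor if you can, since the midpoint may otherwise just reflect protein concentration.
- Add 1 µM 4-hydroxytamoxifen against about 10 nM estradiol, and also test it alone. It blocks coactivator recruitment, so it should oppose the drop, although it may give its own signal.
- Run free rhodamine with and without hormone to exclude a direct effect on the dye.

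If the signal keeps drifting down, suspect aggregation or sticking, and try low-binding plates with 0.01% Tween 20.

Then rank the constructs by response relative to noise, regardless of direction. For screening, keep a rising one too, because compounds that quench will mimic hits in the falling one. Check the student's designs as well, since whatever distinguishes the fourth is a good feature to vary next. If you want a larger rise, try a single N-terminal dye followed by the more tryptophan-rich partner, since quenching needs close contact. A second dye in the linker can add quenching that binding doesn't release. Your pair may behave differently, so compare both orders.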